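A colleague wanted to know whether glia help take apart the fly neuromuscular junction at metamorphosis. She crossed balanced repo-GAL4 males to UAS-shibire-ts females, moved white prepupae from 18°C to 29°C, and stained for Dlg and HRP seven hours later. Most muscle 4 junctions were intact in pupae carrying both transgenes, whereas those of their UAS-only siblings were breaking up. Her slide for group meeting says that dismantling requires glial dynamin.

That slide credits shibire with arrest that the driver stock may produce unaided. Under these conditions, repo-GAL4 alone can leave roughly half to two-thirds of junctions postsynaptically intact, while UAS-only animals look almost normal. Her sibling controls lack the driver chromosome, so she could see this contrast even if shibire did nothing.

Before presenting the claim, she should repeat the experimental cross alongside repo-GAL4 × background strain and UAS-shibire × background strain, shifting all three together. The driver-only cross takes priority over testing any other tissue. She should score Dlg and HRP separately, subtract the higher control proportion from the experimental proportion, and calculate a confidence interval by resampling pupae.

The evidence for a high baseline comes from one laboratory, so she must measure it in her own stock. If it is near zero, this objection disappears. If it is high, most of her effect may be background, and further dissections will not create more room to detect a real one. She should then backcross the driver or try Gliotactin-GAL4, checking that line alone too.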